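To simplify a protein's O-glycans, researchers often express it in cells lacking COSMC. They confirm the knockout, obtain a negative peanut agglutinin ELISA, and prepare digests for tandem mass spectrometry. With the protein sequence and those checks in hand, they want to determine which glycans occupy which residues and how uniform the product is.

A reported glycoform has passed three stages: the cell made it, purification kept it, and the search allowed it. Each stage implies a rule.

First, COSMC helps fold the core 1 synthase, whose gene survives the knockout. Mostly Tn is expected, but slight core 1 production may continue unnoticed by the ELISA. Strict absence therefore calls for disrupting the synthase gene, C1GALT1, and verifying the protein.

Second, VVA lectin favors Tn. Retaining both structures calls for tag purification or Jacalin.

Third, and most important, a standard search finds only listed modifications. Specify both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable on serine and threonine, mixed freely up to full occupancy. If m/z 274.092 or 292.103 appears, include NeuAc (+291.0954 Da each).

Subtraction predicts that each core 1 shifts an all-Tn precursor by 162.0528 Da, and its protonated disaccharide fragment appears at m/z 366.140. Mass cannot fix the arrangement, so localize by electron transfer or report ambiguity.

Residual core 1 has not appeared in every laboratory. Use these signatures to check each preparation.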